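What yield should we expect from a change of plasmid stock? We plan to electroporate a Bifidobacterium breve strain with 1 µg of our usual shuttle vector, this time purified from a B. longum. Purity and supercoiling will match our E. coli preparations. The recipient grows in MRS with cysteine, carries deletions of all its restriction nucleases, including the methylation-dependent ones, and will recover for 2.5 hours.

Moving DNA between strains brings foreign modifications before a new set of defences, which can be costly. In bifidobacteria, another strain's methylation sometimes gives fewer colonies than no methylation at all. The probable explanation is that ordinary restriction sites remain open while methylated sites attract further cutting.

Both routes need a restriction nuclease in the receiving cell, and yours has none of either kind. Whatever pattern the B. longum leaves on the vector, there is no restriction enzyme to act on it.

Expect roughly your normal yield, allowing for variation between batches of competent cells. You have no reason to remake the DNA or compare donors. Use the 1 µg as planned, recover anaerobically, and count after two to three days of selection.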